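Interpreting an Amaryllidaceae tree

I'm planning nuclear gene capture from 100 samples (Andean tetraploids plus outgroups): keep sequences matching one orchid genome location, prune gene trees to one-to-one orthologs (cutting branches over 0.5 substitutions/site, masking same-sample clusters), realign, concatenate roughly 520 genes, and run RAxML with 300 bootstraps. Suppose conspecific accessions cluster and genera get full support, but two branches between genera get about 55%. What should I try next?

Your orchid reference does not share these plants' tetraploidy, so a single match there does not guarantee a single copy here. If genera retained different duplicates, a locus could pass as one-to-one while comparing paralogs. That error need not cancel across genes, because relatives inherit the same losses, and a 0.5 cutoff is too generous to separate recent copies. Still, widespread arbitrary copy choice would tend to disrupt species and genera, and yours hold together. Genus-specific losses remain possible, but would have to supply enough conflicting signal at those two branches while sparing the rest, which is easiest if the branches are already short.

Concatenation also assumes that all genes share a history. Rapid divergence leaves few substitutions and much incomplete lineage sorting, and hybridisation can add conflict. With 520 genes, 55% most likely reflects such short or conflicting branches, and more bootstraps would only estimate that figure more precisely.

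I would keep the supported genera, treat those two branches as unresolved, and examine the gene trees next. Collapse very weak nodes, run ASTRAL with quartet frequencies and its polytomy test, and calculate gene and site concordance. One leading resolution with two equal minorities fits lineage sorting, while three near-equal frequencies suggest an effective polytomy or uninformative genes. Clearly unequal minorities justify D-statistics, a network analysis and comparison with a plastid tree. Before attributing any asymmetry to hybridisation, run ASTRAL-Pro on the unpruned families to check whether it depends on copy selection. Nothing here yet calls for rebuilding the pipeline.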